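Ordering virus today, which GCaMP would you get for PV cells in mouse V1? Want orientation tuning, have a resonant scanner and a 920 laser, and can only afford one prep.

I'd get Cre-dependent jGCaMP8m, as AAV1 or AAV9 with a synapsin promoter and FLEX, assuming you have PV-Cre mice. PV cells fire fast and produce little calcium signal per spike, so you want high sensitivity with quick decay, and 8m works well at 920 nm and 30 Hz.

The alternatives are better only in particular cases:

- Choose jGCaMP8s if detecting weak responses matters most, though it saturates sooner and may flatten tuning curves.
- Choose jGCaMP8f only if timing matters more than signal size. Despite good single-spike sensitivity, its grating responses at 30 Hz can be about half the size of 8m's, probably because it builds up less and peaks fall between frames. The gap may differ in PV cells, but I wouldn't risk your one prep.
- Without PV-Cre mice, use an S5E2 enhancer construct and check specificity by staining for PV.

Buy a ready-made aliquot if you can, and freeze it in single-use portions. Start at about 2 to 5 × 10^12 vg/mL, injecting 100 to 150 nL per site, 250 µm deep, and image from three to four weeks. Trying two dilutions in the first mice is cheap insurance.

PV cells are usually broadly tuned, so weak selectivity doesn't mean the virus failed. Use 8 to 12 directions with at least 15 repeats, leave about four seconds of grey between gratings, and track running, which strongly modulates these cells.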